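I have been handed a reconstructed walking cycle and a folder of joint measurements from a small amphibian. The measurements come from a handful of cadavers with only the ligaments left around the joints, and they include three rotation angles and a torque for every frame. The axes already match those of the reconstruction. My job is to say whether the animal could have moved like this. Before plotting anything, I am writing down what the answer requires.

These data arise when someone moves a delicate joint around and stops before it seems likely to tear. The boundary therefore reflects the operator's caution, the individuals available, and any normally mobile bones fixed together for mounting. Living animals can cross it during ordinary walking, by around 20° in salamander hip extension. Support for that number is slim, so I cannot adopt it as an allowance.

What I need most, then, is a record of living bone poses throughout a stride. I will ask for biplanar X-ray data first.

While waiting, I will tabulate every specimen's endpoints, expecting differences of tens of degrees. Wherever the reconstruction leaves the sampled region, I will inspect the stopping torque and density of points. I will then take its rotation matrix A and minimise arccos((trace(AᵀB) − 1)/2) over the sampled matrices B.

If that angle is comparable to the differences between specimens, I will report it and call the gait unconfirmed but not excluded. I will reserve "impossible" for intersecting bones, a separated joint, or an excess far outside believable variation.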